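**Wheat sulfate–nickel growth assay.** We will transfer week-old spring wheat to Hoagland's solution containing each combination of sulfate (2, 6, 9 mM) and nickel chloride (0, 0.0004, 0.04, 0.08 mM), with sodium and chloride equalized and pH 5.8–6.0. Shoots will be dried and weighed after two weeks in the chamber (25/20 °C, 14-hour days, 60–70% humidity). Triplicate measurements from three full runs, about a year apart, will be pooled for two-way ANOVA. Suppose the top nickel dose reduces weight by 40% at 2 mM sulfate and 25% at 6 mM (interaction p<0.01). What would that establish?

With runs a year apart, I wonder whether seed age or chamber drift could create this pattern. Each run contains every treatment, though, so a generally better year lifts all groups and mostly adds noise. To mislead me, a run would need a substantially different sulfate–nickel relationship, which seems unlikely under these controlled conditions. Including run as a block and viewing each run's percentages would cover that.

Could sulfate simply make nickel less available? Ion pairing and higher ionic strength might lower free nickel activity by roughly 10–20% between 2 and 6 mM. That could contribute, but the growth penalty shrinks by nearly 40%, so it would need a steep dose response to explain everything. It also concerns how the protection arises, leaving the growth result intact. Sodium and chloride are already matched.

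I would conclude that raising sulfate from 2 to 6 mM partly alleviates the shoot growth inhibition caused by 0.08 mM nickel in this wheat under these conditions. Plants retain 75% rather than 60% of the weight of their respective nickel-free controls. The result would not identify the mechanism, whether reduced uptake or internal detoxification, or show that 9 mM protects further.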